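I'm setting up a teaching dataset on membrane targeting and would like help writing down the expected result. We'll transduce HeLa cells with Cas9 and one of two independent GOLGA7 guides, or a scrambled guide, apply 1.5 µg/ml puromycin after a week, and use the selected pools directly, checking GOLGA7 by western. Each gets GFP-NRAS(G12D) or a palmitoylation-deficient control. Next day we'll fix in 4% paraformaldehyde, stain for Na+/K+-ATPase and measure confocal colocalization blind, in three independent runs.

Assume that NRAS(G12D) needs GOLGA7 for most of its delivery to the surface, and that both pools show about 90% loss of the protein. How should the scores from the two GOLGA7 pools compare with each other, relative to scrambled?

I first want to know what 90% loss means for an individual cell. In a Cas9 pool, it usually means that most cells are null, while a minority retain one or both working alleles. If every cell instead kept 10%, that might sustain appreciable trafficking, but such uniform partial loss is unlikely with editing. I would expect roughly 10 to 20% of cells to look fairly normal, diluting the effect only modestly in both pools.

Next I compare the timescales. Waiting a week for puromycin is fine with an integrated vector, and 1.5 µg/ml typically clears untransduced HeLa cells within a few days. Editing and protein turnover have that whole period to proceed. NRAS cycles between the Golgi and surface over minutes to hours, so an overnight expression period should reveal the altered distribution.

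I also wonder whether abundant GFP-NRAS could saturate delivery in controls or leak to the surface in knockouts. To erase the difference, either effect would have to dominate most imaged cells. That seems unlikely at moderate expression, given the assumed dependence, and it would affect both pools alike.

I would therefore write that both GOLGA7 pools show clearly lower NRAS(G12D) colocalization with Na+/K+-ATPase than scrambled, by about the same amount, with more GFP on internal membranes. Their scores should move toward the palmitoylation-deficient control without necessarily reaching it, while that control stays low in all three backgrounds. Small differences between guides are expected, and their agreement argues against an off-target explanation.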